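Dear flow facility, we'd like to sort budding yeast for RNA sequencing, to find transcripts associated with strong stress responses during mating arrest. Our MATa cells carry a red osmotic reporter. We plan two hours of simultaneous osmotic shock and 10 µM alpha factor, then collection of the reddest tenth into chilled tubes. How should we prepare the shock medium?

You'll be selecting on brightness after a sustained double challenge. Treatments like that can wear cells down, and a signal is no guarantee of health. Mouse cerebellar interneurons carrying a virally delivered calcium indicator, for instance, shine well within days but can degenerate a week or so later, for reasons still unknown.

In your sort, the bright cells could already be dead, since dead yeast can fluoresce red. You might collect them preferentially and interpret their RNA as a strong stress programme.

Please use KCl rather than sorbitol. Alongside your pheromone dose, two-hour mortality is about 6% in 0.75 M KCl but about a third in 1 M sorbitol, an unexplained difference. Dissolve 1.12 g KCl per 10 mL of normal-strength synthetic complete medium, include 20 µM alpha factor, and mix 1:1 with log-phase culture. Before booking, check each stimulus and the combination with 0.01% methylene blue. Bring identically treated reporter-free cells, and we'll set a viability gate independent of your red channel.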